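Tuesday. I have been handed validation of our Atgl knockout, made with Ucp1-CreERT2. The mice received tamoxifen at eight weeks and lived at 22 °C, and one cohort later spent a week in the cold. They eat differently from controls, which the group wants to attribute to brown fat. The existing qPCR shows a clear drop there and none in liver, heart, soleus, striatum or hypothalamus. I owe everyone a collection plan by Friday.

My first thought was to add gut and pituitary. But that only extends my own guesses, and Cre can act somewhere I would never dissect. With this line, a small fraction of choroid plexus cells can recombine while a panel like ours looks clean. Two normal brain regions cannot speak for the ventricles.

Could I grind up whole brain? The shift would be −log2(1 − f) cycles, with f being the share of transcript from recombined cells. Supposing 2%, I would be chasing 0.03 cycles, well inside pipetting noise.

So the tissue list has to wait for imaging. First I will cross our actual driver to Rosa26-tdTomato, as the constitutive line is no substitute. I will copy our dosing at eight weeks and our housing, with Cre-negative mice to show background and undosed carriers to show leak. Then I will go through the organs under the fluorescence stereomicroscope and cut sections to identify the red cells. The ventricles must be included, with the plexus intact.

Red cells only tell me where to look, since the reporter may recombine more easily than Atgl. Each positive site gets its own dissection from our knockouts and a PCR for the deleted allele. I also need Atgl mRNA from the cold cohort's white fat. It may be normal despite browning if the tamoxifen was gone by then.

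Last, could Atgl affect feeding from any extra site? If so, we need a second driver or a local deletion. I should keep this in proportion. The line is highly selective, and the thin, qualitative plexus evidence demonstrates neither loss of our gene nor any consequence.

For Friday, our draft will list the tissues tested and name the choroid plexus as a described site of sparse reporter recombination that we have yet to examine.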